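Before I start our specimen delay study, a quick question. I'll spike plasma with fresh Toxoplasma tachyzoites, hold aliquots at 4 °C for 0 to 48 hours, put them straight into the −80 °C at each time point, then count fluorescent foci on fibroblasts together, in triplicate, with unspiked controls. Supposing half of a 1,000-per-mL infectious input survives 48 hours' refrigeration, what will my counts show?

The step that catches my eye is going straight into the −80 °C with no cryoprotectant. Tachyzoites have to be alive to invade and form foci, and they survive freezing poorly without something like DMSO and slow cooling. Could plasma protect them enough? Its proteins might spare a few, but I'd expect the great majority to die. You'd be freezing 1,000 infectious parasites per mL at time zero and 500 at 48 hours, so even a rough allowance of 1% survival leaves ten versus five in a whole millilitre. Every aliquot takes the same hit, but that only preserves the ratio if enough remain to count.

So I'd expect zero or a few stray foci at every time point, including time zero, looking much like your unspiked controls. The real 50% survival would be invisible.

I'd skip the freeze and inoculate fibroblasts directly at each time point, using the same volume and incubation time throughout. Then 100 µL should give roughly 100 foci at the start and 50 after 48 hours.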